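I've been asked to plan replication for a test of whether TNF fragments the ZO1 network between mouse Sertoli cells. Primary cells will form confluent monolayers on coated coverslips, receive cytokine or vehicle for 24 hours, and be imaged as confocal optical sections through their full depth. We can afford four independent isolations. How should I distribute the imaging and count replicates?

Replication won't help if the images show only that a component is present when my claim is that it's connected. That substitution hides damage, since protein can stay put after a structure fails. In testis cross-sections, ZO1 and occludin can overlap basally despite a broken mesh, which is why tubules need whole-mount surface views.

But that ambiguity requires an edge-on cut. My cells lie flat on glass, so the optical sections run parallel to the network. An ordinary projection will display each cell's entire border, including any breaks. I'll be observing continuity directly.

I'll keep the imaging as planned, split every isolation between treatments, and sample perhaps five random fields per coverslip. I'll score unbroken outlines blind, average within each isolation and treatment, and analyse four pairs.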